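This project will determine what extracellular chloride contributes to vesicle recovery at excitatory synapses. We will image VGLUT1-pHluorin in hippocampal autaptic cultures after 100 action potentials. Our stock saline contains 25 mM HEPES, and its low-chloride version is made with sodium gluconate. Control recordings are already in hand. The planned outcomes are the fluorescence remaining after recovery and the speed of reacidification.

The primary analysis will cross anion (chloride, gluconate or methanesulfonate) with HEPES (5 or 25 mM). A single matched concentration is inadequate because chloride removal can make final pH sensitive to the buffer that vesicles capture. For each condition, we will fit a free plateau and measure acidification from the fluorescence protected during a rapid acid quench.

A plateau that vanishes with methanesulfonate or 5 mM HEPES will be classed as buffer dependent. Only effects shared by all four low-chloride conditions will be assigned to chloride. We expect slowing to qualify, although prior evidence is sparse.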